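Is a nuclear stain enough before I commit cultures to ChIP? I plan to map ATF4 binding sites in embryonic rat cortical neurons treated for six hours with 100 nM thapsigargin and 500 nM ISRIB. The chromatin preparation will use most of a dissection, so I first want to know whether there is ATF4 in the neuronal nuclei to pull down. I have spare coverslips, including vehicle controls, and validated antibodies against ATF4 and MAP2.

You are asking whether the ATF4 protein itself is present, and a stain measures that directly.

This treatment causes confusion when ATF4 is used to decide whether ISRIB is working. In cultured embryonic rat cortical neurons at your doses, ISRIB brings back some protein synthesis while ATF4 stays almost fully induced. Labs differ on this, so anyone making a claim about drug activity should check both translation and ATF4 in their own stressed neurons, with and without ISRIB. Your decision depends only on having something to immunoprecipitate, and a translation assay would not change it.

Fix the treated and vehicle coverslips at six hours, matching your planned harvest, and co-stain for ATF4 and MAP2 with a nuclear counterstain. Image them with identical settings. Quantify ATF4 in the nuclei of MAP2-positive cells, so that you know the signal belongs to neurons. If the treated neurons show clear nuclear ATF4 above the vehicle level, go ahead with the chromatin preparation.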